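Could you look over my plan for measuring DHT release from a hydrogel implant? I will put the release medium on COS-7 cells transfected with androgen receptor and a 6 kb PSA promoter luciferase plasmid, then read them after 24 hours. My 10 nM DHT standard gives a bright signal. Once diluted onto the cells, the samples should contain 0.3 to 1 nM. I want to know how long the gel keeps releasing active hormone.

Switch to a reporter with two hormone response elements and a TATA box. The promoter strongly affects how much hormone you need, however tightly DHT binds. In COS-7 cells, PSA can be bright at 10 nM yet almost silent at 1 nM, where the tandem reporter responds well. A working gel could therefore look exhausted.

Laboratories differ on this, so first run both reporters with vehicle and 0.1, 0.3, 1, 3 and 10 nM DHT in your sample medium. Then choose sample dilutions that land on the measured rise.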